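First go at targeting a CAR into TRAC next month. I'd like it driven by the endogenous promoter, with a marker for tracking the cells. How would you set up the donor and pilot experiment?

I'd insert a promoterless cassette in frame near the start of TRAC exon 1, using Cas9 RNP and an AAV6 donor. The order is left arm, P2A, CAR with its signal peptide, T2A, truncated EGFR with its own signal peptide, stop codon, bGH polyA and right arm. The marker then shares the CAR's transcript and can be stained or used for enrichment. Avoid giving it its own promoter, which would label cells whether or not they make the CAR and, at some loci, may suppress the endogenous promoter. Use a published guide and 400 to 600 bp arms, disrupt the guide site in the donor, and stay under 4.7 kb including ITRs. Check the frame by translating the predicted edited transcript, and order the virus now, since it often takes a month.

For the pilot, activate T cells from two donors with CD3/CD28 beads for 48 hours, then remove the beads. Electroporate a million cells per 20 µl with about 40 pmol Cas9 and 80 to 100 pmol sgRNA, using P3 buffer and EO-115 on a Lonza 4D. Add AAV within 30 minutes at 30,000, 100,000 and 300,000 genomes per cell. Keep the cells dense and serum-free overnight, which helps transduction, then expand in complete medium with IL-7 and IL-15 at 5 ng/ml each. Include mock, RNP-only and AAV-only controls.

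On day 7, stain for CD3, EGFR and the CAR itself, since the marker doesn't prove the CAR reaches the surface. Expect over 85% CD3 loss and roughly 30 to 60% knock-in, with dimmer staining than a lentiviral CAR gives. Confirm both junctions with primers outside the arms, then test killing of antigen-positive and antigen-negative targets. Poor CD3 loss points to the RNP or electroporation, whereas good knockout with little knock-in points to the donor or its delivery.

If AAV won't arrive in time, use 0.5 to 2 µg of linear dsDNA per reaction, accepting lower viability and about 5 to 20% knock-in. Truncated NGFR is a good substitute marker if your targets express EGFR or you want easy bead enrichment.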